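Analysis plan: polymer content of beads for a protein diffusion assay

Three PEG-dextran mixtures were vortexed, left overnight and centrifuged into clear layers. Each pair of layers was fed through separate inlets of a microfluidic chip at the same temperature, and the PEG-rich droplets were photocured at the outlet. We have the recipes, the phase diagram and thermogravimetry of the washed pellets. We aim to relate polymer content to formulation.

The predictor will be the PEG-rich endpoint of each tie-line. Overall PEG concentration would be the better choice if the mixtures had been cured straight after vortexing, which appears to partly homogenize the phases. Here, however, the layers reached equilibrium and entered the chip separately, so each droplet starts at the endpoint composition.

We will read the three endpoints from the phase diagram, regress pellet polymer fraction on them with an intercept, and inspect the residuals. Pellet values should lie below the endpoints because washed beads swell and hold water between them.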